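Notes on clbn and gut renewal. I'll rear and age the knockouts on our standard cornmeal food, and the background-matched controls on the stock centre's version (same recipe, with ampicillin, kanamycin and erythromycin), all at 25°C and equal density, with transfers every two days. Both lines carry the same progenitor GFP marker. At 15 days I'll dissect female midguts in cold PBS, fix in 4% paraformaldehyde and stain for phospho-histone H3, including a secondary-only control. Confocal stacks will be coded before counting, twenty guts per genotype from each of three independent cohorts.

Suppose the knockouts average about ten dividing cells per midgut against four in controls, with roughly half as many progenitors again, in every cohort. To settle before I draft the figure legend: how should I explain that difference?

Only the controls get antibiotics, so genotype and gut bacteria change together. That matters here because commensal bacteria stimulate intestinal stem cell division, and their numbers rise as flies age. Lifelong treatment with three antibiotics should leave the controls with far fewer bacteria and a quieter epithelium, with fewer mitoses and fewer progenitors. This is the direction of my difference, and ten dividing cells against four is well within what it could plausibly produce. Transfers every two days will limit bacterial build-up in the knockouts but won't remove it. Coded counting and three cohorts don't help, since every cohort repeats the same food difference.

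I therefore can't attribute the increase to losing clbn, although the gene may contribute. The legend could say only that untreated knockouts had more mitoses and progenitors than antibiotic-fed controls.

Before drafting it, I'll rear both genotypes on each food, give the untreated groups a common bacterial inoculum, and plate gut homogenates to check load. An excess in knockouts on matched food would support clbn restraining renewal.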